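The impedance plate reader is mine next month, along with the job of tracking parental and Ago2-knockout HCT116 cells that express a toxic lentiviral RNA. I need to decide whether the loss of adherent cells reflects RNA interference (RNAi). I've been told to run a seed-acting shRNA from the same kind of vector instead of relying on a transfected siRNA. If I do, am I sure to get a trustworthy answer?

No, because identically delivered shRNAs can differ in Argonaute dependence, so mine might not represent this RNA. I still need it. In HCT116 derivatives, Ago2 loss blocks transfected siRNA toxicity while expressed shRNAs remain toxic, and switching instruments won't change that. Labs' results differ, so I'll check our pair by recording lentiviral shL3 and scrambled traces beside the transcript and empty vector. I expect shL3 to keep killing the knockout, in which case I'll call a failed transcript rescue inconclusive. I'll count it against RNAi only if the knockout is protected from shL3.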